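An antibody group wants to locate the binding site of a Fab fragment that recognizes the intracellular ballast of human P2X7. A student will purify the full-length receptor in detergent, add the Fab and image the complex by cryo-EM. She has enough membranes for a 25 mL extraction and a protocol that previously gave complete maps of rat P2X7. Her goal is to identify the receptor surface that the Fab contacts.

Question 1. Which part of the rat protocol most needs changing, and why?

She should raise cholesteryl hemisuccinate (CHS) at extraction from 8 mM to about 17 mM, keeping dodecyl maltoside (DDM) at 40 mM. Human P2X7 is more dependent on added sterol than the rodent receptors. A shortage leaves the extracellular and transmembrane domains looking sound but weakens or erases the cytoplasmic cap, C-cys anchor and ballast. She could obtain a respectable map that omits the very surface she needs.

Question 2. How should she carry out the purification?

She first makes a stock from 511 mg DDM and 258 mg CHS Tris salt, sonicating until both dissolve. This is about 2:1 by weight, so ordinary 5:1 or 10:1 premixes cannot substitute. She homogenizes the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, adds the stock and adjusts to 25 mL. Working at 4 °C, she mixes for 90 minutes and centrifuges for an hour at 186,000 × g.

The supernatant goes through affinity purification in Tris-buffered saline plus 5% glycerol, 1 mM DDM and 0.2 mM CHS. Size exclusion follows in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

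Question 3. How can she tell whether the receptor is fit for mapping the binding site?

She should collect a small dataset without Fab and classify it in 3D, looking for otherwise matching classes with and without cytoplasmic density. The share of particles in the complete class is her measure for comparing batches. If many are incomplete although a gel shows no degradation, she should reconsider CHS before deciding that the ballast is naturally mobile. This check matters because the evidence for 17 mM is qualitative, and neither the lowest effective concentration nor the best one is known.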